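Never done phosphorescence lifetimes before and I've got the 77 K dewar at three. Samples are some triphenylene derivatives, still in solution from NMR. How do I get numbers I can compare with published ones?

Get them out of the NMR solvent and into a dilute, clear glass, ideally the one used in the paper you're comparing with. Chloroform freezes cloudy and can shorten lifetimes through the heavy-atom effect, and NMR concentrations encourage aggregation.

1. Evaporate a small aliquot now and dry it under vacuum for about 30 minutes. If it's in DMSO, dilute it a thousandfold into the glass solvent instead and note the residue.
2. Make it up to about 10 µM. The usual solvent is EPA (diethyl ether, isopentane and ethanol, 5:5:2 by volume). Ethanol and methanol at 4:1 also works, and inhibitor-free 2-methyltetrahydrofuran suits less soluble derivatives. Use ordinary solvents unless your reference used deuterated ones, since a deuterated glass may lengthen the lifetime of such a long-lived triplet.
3. Prepare a solvent blank and plain triphenylene too, all in quartz tubes. Oxygen quenching is usually minor in a rigid glass, but do three freeze-pump-thaw cycles if the paper degassed.
4. Wearing eye protection, lower each tube slowly into the nitrogen and wait a few minutes. Start with a dry dewar and blow dry nitrogen over the window to stop fogging.
5. Excite near 290 nm, or at your derivative's absorption band, and record a delayed spectrum. Expect emission around 430 to 550 nm, and monitor the strongest band.
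6. Illuminate until the signal levels off, close the excitation shutter, and record for about 100 s at 0.1 s per point. Use kinetics mode, because the default millisecond window is far too short.
7. Fit an exponential plus a constant, check the residuals, and average three runs. Report the solvent, concentration, temperature and both wavelengths.

Run plain triphenylene first, as it should give roughly 15 to 16 s and checks the whole setup. If a derivative needs two exponentials, check the blank, then try fivefold dilution and weaker excitation before trusting the second component.

Keep open tubes out of the nitrogen, since they can condense oxygen, and thaw sealed ones behind a shield in case any liquid has leaked in.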